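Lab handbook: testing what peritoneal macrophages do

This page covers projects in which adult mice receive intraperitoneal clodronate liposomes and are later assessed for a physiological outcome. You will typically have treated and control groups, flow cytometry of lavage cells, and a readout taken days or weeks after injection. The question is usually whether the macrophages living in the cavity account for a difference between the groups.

1. Dilute 12.5 µl of 5 mg/ml stock to 250 µl with PBS per mouse. This 0.0625 mg dose removes cavity residents without obvious neutrophilia, but enough enters the blood to kill most Kupffer cells.
2. Above all, harvest liver, omentum and lavage from both groups at 24 hours, at the experimental start and at the endpoint. Late samples alone miss losses masked by repopulation.
3. Count F4/80-high, CD11b-intermediate Kupffer cells before scoring TIM4. New arrivals start out negative, so normal numbers with reduced positivity reveal turnover.
4. Separate omental macrophages by CD102, since most TIM4 normally lies in the positive subset.
5. Use shielded chimeras or fate mapping for lengthy projects, because recruits gradually gain TIM4.
6. If liver or omentum could affect your readout, test rescue with 100,000–200,000 purified congenic cavity macrophages on day eight. Locate the donor cells, as some enter the omentum. Without independent support, describe the effect as involving depletion in multiple tissues.

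The supporting evidence is narrow, especially for the omentum, and no liver-sparing dose is established. Check your own liposome preparation using step 2.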